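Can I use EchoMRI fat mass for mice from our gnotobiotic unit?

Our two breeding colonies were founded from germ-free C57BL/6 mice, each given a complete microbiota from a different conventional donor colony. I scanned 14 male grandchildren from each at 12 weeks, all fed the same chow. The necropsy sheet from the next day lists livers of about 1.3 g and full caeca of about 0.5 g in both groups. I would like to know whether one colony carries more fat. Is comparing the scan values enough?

Yes. Scanned fat becomes unreliable when groups differ greatly in caecal size, as germ-free and conventional mice do, because the instrument appears to count a variable share of the enlarged caecum's contents as fat. That comparison needs fat depots dissected blind.

Your founders were germ-free, but the animals you scanned have a complete microbiota and ordinary half-gram caeca in both colonies, so that source of bias is absent. Compare the live fat readings in grams, include lean mass as a covariate if you want to allow for size, and report the difference with its confidence interval.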